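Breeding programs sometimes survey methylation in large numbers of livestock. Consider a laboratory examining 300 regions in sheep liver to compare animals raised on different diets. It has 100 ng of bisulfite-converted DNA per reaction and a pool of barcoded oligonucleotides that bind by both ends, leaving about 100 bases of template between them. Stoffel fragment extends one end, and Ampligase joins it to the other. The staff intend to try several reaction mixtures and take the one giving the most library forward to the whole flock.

The telling detail is the plan to judge by library yield. A probe that closes without its target also amplifies, so the most concentrated library may contain little sheep sequence. With this enzyme pair and converted template, raising dNTPs toward the polymerase's Km can actually lower the proportion of inserts.

The starting point is therefore 5–50 nM dNTPs and a 16-hour fill near 50 °C. Supply is adequate, since maximum demand equals genome copies × targets × gap length. Here, roughly 35,000 × 300 × 100 nucleotides comes to under 2 fmol, against 125 fmol in 25 µL at 5 nM.

The evidence is narrow and laboratories differ, so the optimum must be verified in sheep. Test the entire pool at 5, 50 and 500 nM, using both 50 and 53 °C. Sequence each library, and separate genuine inserts from empty circles (under five bases between arms), chimeras and unrelated reads. Among insert-rich conditions, prefer the broadest target coverage.

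An unbalanced pool may deliver only about 150 usable regions. CpG-dense targets capture poorly and are best replaced during design.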